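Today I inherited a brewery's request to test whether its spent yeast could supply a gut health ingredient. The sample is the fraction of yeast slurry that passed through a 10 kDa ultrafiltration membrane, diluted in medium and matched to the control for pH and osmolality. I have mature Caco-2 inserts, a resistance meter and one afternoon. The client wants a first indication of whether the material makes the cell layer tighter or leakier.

Could any whole yeast reach my inserts? That decides whether the meter will do. Raw slurry would contain live cells, which can inflate resistance over the first six hours or so, maybe by blanketing the monolayer, even as its seal weakens. For that material I would follow a fluorescent tracer. But a 10 kDa membrane holds back most proteins, let alone yeast, and my sample is what came through. Resistance is a sensible choice.

My plan is to pick inserts that pass our normal quality cutoff and spread them evenly between sample and control medium. I'll warm the solutions, add them apically and take one reading straight away and another about 90 minutes later. After blank subtraction, each insert gets a ratio of final to initial resistance.

Ratios dependably above the controls will support tightening. Lower ones will point to a weakened barrier, in which case I'll check viability before blaming the junctions. I can give the client that preliminary answer today and recommend confirming it with another batch.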